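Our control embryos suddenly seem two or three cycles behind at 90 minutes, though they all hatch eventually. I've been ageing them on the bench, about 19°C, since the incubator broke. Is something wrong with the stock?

Your stock is almost certainly fine, and the cooler bench explains the delay. Standard staging times assume 25°C, and at 19°C embryos take roughly 1.7 to 2 times as long. Ninety minutes on the bench is therefore equivalent to only about 45 to 55 minutes in the incubator. With early cycles lasting eight or nine minutes at 25°C, that easily accounts for being two or three behind, and normal hatching fits.

To get your usual 90 minute stage, start by ageing for about 160 minutes. Fix one batch each at 140, 160 and 180 minutes, stain with DAPI, and use whichever best matches your old samples. If the cages are also on the bench, the embryos develop more slowly during the collection window too, and you can expect fewer eggs. Discard the first hour's plate to clear retained eggs, and allow about two days before scoring hatching.

If you want your old timings back, borrow space in another 25°C incubator, or keep the plates in a closed, humid box in a 25°C water bath. Warm the plates beforehand, since cold agar slows the start. One collection handled this way should be back on schedule, which would also confirm the explanation.

For as long as you use the bench, keep a thermometer beside the plates, because a degree or two of drift will shift the stages. Age controls and experimental embryos side by side, and compare them by nuclear cycle. Avoid pooling these results with your 25°C data, since many mutant phenotypes and GAL4 expression change with temperature.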